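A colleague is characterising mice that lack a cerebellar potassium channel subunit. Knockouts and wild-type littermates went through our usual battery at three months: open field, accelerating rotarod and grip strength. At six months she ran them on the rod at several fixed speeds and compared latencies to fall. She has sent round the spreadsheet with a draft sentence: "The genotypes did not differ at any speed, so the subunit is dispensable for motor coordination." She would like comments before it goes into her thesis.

The sentence claims too much, because these mice had already practised on the rod. Latency to fall measures learned skill as well as coordination. A poorly coordinated mouse that can still learn may catch up within a few sessions, enough to hide a clear deficit at every speed. Giving both genotypes the same battery does not solve this, since the knockouts may have gained more from it. Neither extra mice, faster speeds nor latencies well below the cutoff would exclude it.

I would ask her to do the following.

1. Tabulate every animal's earlier motor tests, with ages and trial counts. The accelerating sessions count as training, despite the different protocol and the three-month gap.
2. Find littermates that have never been on a rod, and make the fixed-speed test their first motor test at six months. This is the most useful addition, and future cohorts should include such a reserve.
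3. If there are none, give the existing mice a difficult, unfamiliar task, such as a rapidly reversing rod. Repeat the fixed speeds that same week, so that decline with age cannot pass for an uncovered deficit.
4. Plot each trial and each sex before pooling, including the three-month data. An average can bury a brief impairment.
5. Compare the outcomes. Impairment only in naive mice or on the new task suggests compensation, whereas normal performance there too supports her conclusion. For a direct test, randomise littermates to training or none, test them at one age and estimate the genotype-by-experience interaction.

The evidence for such masking is limited, and reversals add difficulty as well as novelty, so she should not assume that a deficit exists. For now, she can write: "In mice tested on the accelerating rotarod three months earlier, fixed-speed latencies did not differ detectably between genotypes. A deficit compensated by that training cannot be excluded."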